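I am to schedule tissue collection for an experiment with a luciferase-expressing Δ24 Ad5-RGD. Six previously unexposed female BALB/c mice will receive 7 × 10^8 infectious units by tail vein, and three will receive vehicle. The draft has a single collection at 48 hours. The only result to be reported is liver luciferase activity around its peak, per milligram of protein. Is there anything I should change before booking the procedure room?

This vector, this strain and a lone 48-hour sample make me pause. That combination misleads when the question is liver toxicity. Enzymes go up at 12 hours in these mice and can be back to normal two days after dosing, so a late bleed can miss the injury. Other vectors and strains can show late damage instead. Those late findings vary from lab to lab, and for a toxicity job I would check our own system by bleeding at both times.

But what am I actually reporting? It is luciferase activity, and no conclusion about safety hangs on it. Expression peaks at 48–72 hours, which puts the proposed collection in the right window. A blood sample at 12 hours would add handling without improving that measurement.

So the ordinary procedure will do. First, I will record the lot, infectious units and physical particles, confirm the humane endpoints and write down each animal's injection time. I will stay with the mice for the first half hour to look for lethargy, prostration or bluish extremities, then keep up welfare checks until collection.

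At 48 hours after each injection, I will euthanise the mouse and take the same liver lobe. I will homogenise the tissue cold in reporter lysis buffer, spin out the debris and read equal volumes with substrate, using the same luminometer settings throughout. Any lysate above the linear range gets diluted and read again.

Finally, I will measure protein in each lysate, subtract the background light given by vehicle livers, correct for dilution and divide by the milligrams of protein assayed. The figure will show each animal and be labelled as liver expression at 48 hours.

The draft fits its purpose, and I will book the single collection.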